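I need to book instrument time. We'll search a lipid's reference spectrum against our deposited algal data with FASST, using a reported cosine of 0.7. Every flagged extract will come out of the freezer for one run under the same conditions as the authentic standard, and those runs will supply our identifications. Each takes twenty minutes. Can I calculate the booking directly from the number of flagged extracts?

You're taking a count from a fast, approximate match, which often gives too large a number. FASST compares simplified spectra, probably losing peaks that argue against a hit, so anyone reporting its tally as the lipid's prevalence would first need to rescore the raw spectra.

That error matters when a hit is read as a detection. Your count measures workload: every flagged extract gets injected, and a false hit occupies the instrument just as long as a true one. Use the search output as it stands, and book one hour per three distinct extracts, plus your normal time for standards and blanks.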